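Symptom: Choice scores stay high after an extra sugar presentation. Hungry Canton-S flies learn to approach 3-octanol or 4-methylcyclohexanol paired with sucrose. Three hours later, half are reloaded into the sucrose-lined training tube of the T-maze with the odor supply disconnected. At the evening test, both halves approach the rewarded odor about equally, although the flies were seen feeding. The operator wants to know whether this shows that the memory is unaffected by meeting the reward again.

Likely cause: The sugar was offered in the maze, where it leaves learned approach intact. The same sugar weakens approach when offered in a housing-type vial, so change the container before calling the memory resistant.

Remedy:

1. Keep flies before and after training in 25 ml vials holding 3 ml of 1% agar and a filter paper strip, at about 23°C and 60% humidity.
2. Line matching agar vials with dried sucrose paper, and line control vials with plain paper. Arabinose and ordinary food are not substitutes for the training sugar.
3. Keep odorants away from these vials. A novel odor accompanying the sugar protects the memory.
4. At three hours after training, tip both groups into their lined vials for five minutes. Handle them in parallel, and swap which goes first on each run.
5. Return them to sugar-free agar, then test in the maze at 6 or 27 hours after training.
6. Subtract the number choosing the other odor from the number choosing the rewarded odor, and divide by the total. Average two reciprocally trained sets per replicate, and collect at least ten replicates per condition.
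7. Confirm that plain-paper controls still remember. To exclude satiety, add a group given ordinary food for five minutes and another given sucrose three hours before training. Neither should score lower.

If the fault persists: Recheck the container and look for stray odors before adjusting the timing, since anything from two to ten minutes should serve. Moving to just any new container is not a dependable fix. Vials work even for vial-trained flies, so a change from the training setting is not the explanation.

Limits: The important feature of the vial is unknown, so validate alternatives against housing vials. Support comes from one laboratory and covers sucrose memories for about a day. Describe a drop as reduced expression, because a neural trace can remain.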